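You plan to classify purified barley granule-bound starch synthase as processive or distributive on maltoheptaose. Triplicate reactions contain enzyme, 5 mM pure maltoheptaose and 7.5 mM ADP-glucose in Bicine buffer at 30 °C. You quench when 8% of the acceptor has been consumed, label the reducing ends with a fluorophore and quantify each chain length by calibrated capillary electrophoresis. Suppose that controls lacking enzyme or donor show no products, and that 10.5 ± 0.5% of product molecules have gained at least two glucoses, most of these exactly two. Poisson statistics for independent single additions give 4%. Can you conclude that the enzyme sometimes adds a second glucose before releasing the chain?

I'll start with the baseline. Consuming 8% of the maltoheptaose corresponds to about 0.083 additions per chain, so roughly 4% of products should carry two or more. The observed 10.5% is well beyond replicate error. The blank controls exclude contaminating longer chains and donor-independent disproportionation. Each chain gets one label, and calibration should take care of length bias in detection. Only about 0.45 mM donor has been used, so depletion is unimportant. I accept the excess as real.

What happens to a chain after its first addition? It can stay bound and gain another glucose, or leave as maltooctaose and compete for the enzyme again. Both routes give the same maltononaose peak. The Poisson calculation allows for recapture, but assumes that every chain length is an equally good acceptor.

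Could the large excess of maltoheptaose make that assumption harmless? Maltooctaose averages about 4% of the pool during the reaction, but competing substrates are used in proportion to concentration times kcat/Km, even at saturation. The fraction extended twice is therefore roughly 4% times the enzyme's preference for maltooctaose. A preference of about 2.7-fold would reproduce my result with release after every addition. That is only 0.6 kcal/mol, which one extra sugar contact could supply in an enzyme that normally extends long glucans. Alternatively, equal acceptors and a roughly 7% chance of continuing without release would fit. Both predict mostly double additions among the longer products.

The explanations separate at lower conversion, because recapture requires free product to accumulate, whereas retention operates from the first turnover. At 1% conversion, I would expect about 1.3% multiply extended products from the distributive mechanism and about 7% from the processive one.

I can't conclude processivity from this endpoint, since the risk of mistaking a modest acceptor preference for retention is substantial. I'll quench a series from about 0.5% to 8% conversion and claim occasional processivity only if the multiply extended fraction extrapolates to an intercept clearly above zero.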